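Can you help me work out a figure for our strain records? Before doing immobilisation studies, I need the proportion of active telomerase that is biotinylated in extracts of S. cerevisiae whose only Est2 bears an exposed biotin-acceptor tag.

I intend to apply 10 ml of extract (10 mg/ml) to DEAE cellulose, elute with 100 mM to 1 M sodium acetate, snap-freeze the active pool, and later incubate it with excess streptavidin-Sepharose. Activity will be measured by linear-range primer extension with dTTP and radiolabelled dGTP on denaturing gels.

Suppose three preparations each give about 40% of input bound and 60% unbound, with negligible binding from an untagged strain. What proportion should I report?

My first thought is whether DEAE and high salt could strip the biotinylated protein from some complexes, leaving active enzyme that cannot bind. But the tag is on Est2, the catalytic subunit, and the biotin is covalently attached. A complex that loses Est2 disappears from the assay altogether, so it cannot contribute to the unbound 60%. Proteolysis could clip off just the tag, but it would have to affect about a fifth of the active enzyme even to turn 50% into 40%. With cold handling and protease inhibitors, I have no particular reason to expect that.

Next I wonder whether the streptavidin could run out. Your 100 mg of protein represents roughly 20 billion cells, which at a few tens of telomerases each gives around a picomole of enzyme. Endogenous biotinylated proteins are the larger load, at roughly a few nanomoles before fractionation, while cell washing and chromatography should remove most free biotin. Against that, the resin offers roughly tens to hundreds of nanomoles of sites per millilitre, so your stated excess is realistic. With an exposed tag, an hour or so of mixing should bring capture near completion, and dissociation is far slower. Passing the supernatant over fresh beads would confirm the plateau.

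Could immobilisation distort the activity? If the beads halved it, a bound signal of 40% would mean 80% capture, leaving only 20% in the supernatant. Your fractions add up to the input in a linear assay, which argues against that, and the untagged control excludes appreciable nonspecific binding.

I would report that about 40% of the active telomerase is biotinylated, measured as streptavidin-bound primer-extension activity in the DEAE pool from three preparations.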